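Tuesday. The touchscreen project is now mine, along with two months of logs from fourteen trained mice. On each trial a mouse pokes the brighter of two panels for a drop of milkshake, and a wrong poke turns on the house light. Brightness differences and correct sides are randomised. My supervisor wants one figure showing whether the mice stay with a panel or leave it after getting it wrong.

One average would be quick, but imagine a mouse that drifts off and pokes left forty times. That yields about twenty errors, nearly all followed by a repeat. A few such stretches could outweigh a real tendency to leave and flip my answer. Session intercepts wouldn't absorb anything so abrupt.

So the figure should rest on inferred engagement. I need a hidden Markov model with logistic brightness and bias weights in each state, trying one to four states and scoring them on withheld sessions. I'll take the accurate, stimulus-driven state as engaged, starting at 0.8 posterior probability.

For engaged, disengaged and all trials, I'll fit logit P(right) = session bias + brightness terms + Σ(a_k·win_k + b_k·err_k). The predictors are signed rewarded and wrong pokes, one to seven trials back in the original order. Leaving gives negative b_k.

If b_k stays positive and level, or staying grows with each further error, inattentive stretches are probably still mixed in. Switching isn't established across tasks, so I'll believe it only if it exceeds what this pipeline extracts from simulations with states but no history effects.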